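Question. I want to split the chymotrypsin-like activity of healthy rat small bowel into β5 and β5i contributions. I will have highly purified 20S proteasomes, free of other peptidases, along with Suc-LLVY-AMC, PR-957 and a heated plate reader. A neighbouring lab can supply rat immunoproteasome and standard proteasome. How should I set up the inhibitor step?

Best answer. Digestive proteases are the obvious fear with gut, but your purification deals with them.

I would worry more that your references may not represent everything in the sample. An input adjusted for an easy responder can leave a harder one looking negative. In sparse neuron labelling, a driver vector dilution that suits hippocampus can leave infected Purkinje cells dark, probably because they need more copies to switch on.

Here the easy responder is immunoproteasome. Human bowel also contains intermediate proteasomes, and the human β1–β2–β5i form needs more PR-957 than other β5i subtypes. If rats share this trait, a minimal dose would put some β5i activity in your β5 column.

Test that by titrating sample and references from 10 nM to 10 µM, with equal enzyme and 30 minutes at 37°C. Suspect intermediates if sample activity keeps falling after immunoproteasome is blocked but before standard proteasome responds. Ideally, obtain rat β1–β2–β5i and select a dose that silences it without touching β5. Otherwise, take the highest β5-sparing dose and report the β5i share as a minimum.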